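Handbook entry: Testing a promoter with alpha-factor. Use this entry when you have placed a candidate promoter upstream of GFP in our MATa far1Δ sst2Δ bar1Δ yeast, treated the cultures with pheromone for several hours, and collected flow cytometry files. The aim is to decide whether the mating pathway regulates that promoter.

These far1Δ cells escape arrest but still shmoo, and pheromone can raise their reporter content roughly three- to fourfold whatever the promoter.

1. Treat matched constitutive-promoter strains alongside yours, because dose dependence and Ste12 dependence also characterize this general boost.
2. Subtract identically treated reporter-free cells' fluorescence, because background distorts ratios.
3. Divide by linear side scatter before calculating treated/untreated ratios, to account for morphology.
4. Check that the constitutive ratios approach one, because scatter may correct incompletely.
5. Report raw and corrected ratios. Confirm remaining changes with mRNA, because fluorescence measures protein.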